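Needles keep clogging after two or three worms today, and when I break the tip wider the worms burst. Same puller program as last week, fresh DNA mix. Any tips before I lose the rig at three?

The fresh mix is the likeliest culprit, probably from particles. Spin it at full speed for 10 to 15 minutes, move the top half to a clean tube without touching the bottom, and load new needles from that. Pull several while it spins, and go back to a fine tip, since wide ones tear the worms.

If you still have last week's mix, try it in one of today's needles. If it flows well, the new mix is at fault. Check that total DNA is around 100 to 200 ng/µl, and dilute it if higher. If both clog, compare the tips with an old needle, because pullers drift even on the same program, and try fresh capillaries or another puller.

If clogs come right after withdrawing from a worm, suspect bacteria or tissue on the tip. Let the worms crawl on an unseeded plate first, keep slight positive pressure, and pulse in the oil between animals. For a blockage, use the clear button or brush the tip gently through the pad, then change needles if that fails.

Should worms burst even with a fine tip, lower the pressure and mount one at a time so they don't dry out. With the deadline, load three or four needles now and inject your most important construct first. Fifteen to twenty good injections usually yield array lines.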